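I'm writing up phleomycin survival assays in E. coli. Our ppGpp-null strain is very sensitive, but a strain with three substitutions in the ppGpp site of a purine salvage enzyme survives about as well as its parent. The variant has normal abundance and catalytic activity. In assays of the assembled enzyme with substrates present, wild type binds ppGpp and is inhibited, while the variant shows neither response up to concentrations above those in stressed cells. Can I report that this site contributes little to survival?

Yes, the ordinary reading is sound. A mild phenotype becomes suspect when the substitutions might have left the site functional, for instance by removing phosphate contacts while sparing base recognition. That is the concern with the traditional Site 1 allele of RNA polymerase, which keeps most of its guanine pocket and understates that site's role in damage survival. Your variant neither binds nor responds to ppGpp in its working state across the relevant concentrations, so there is no reason to redesign it.

Go ahead with the usual comparison. Divide treated by untreated colony counts for each independent culture, take logarithms, and plot all three strains against dose. Report the difference between mutant and parent with a confidence interval, which shows how large an effect you could have missed. Put the binding and inhibition curves beside the survival figure.

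State that ppGpp regulation of this enzyme is largely dispensable for phleomycin survival under your conditions. It is reasonable to look to other targets to explain the null strain's sensitivity.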